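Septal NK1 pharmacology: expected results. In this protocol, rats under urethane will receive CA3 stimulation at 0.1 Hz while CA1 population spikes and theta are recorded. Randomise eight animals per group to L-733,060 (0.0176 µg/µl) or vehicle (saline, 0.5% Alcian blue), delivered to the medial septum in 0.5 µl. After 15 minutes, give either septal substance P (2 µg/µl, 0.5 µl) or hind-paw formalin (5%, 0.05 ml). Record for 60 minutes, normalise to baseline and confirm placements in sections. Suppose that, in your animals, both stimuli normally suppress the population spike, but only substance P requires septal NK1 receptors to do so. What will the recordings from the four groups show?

I first ask what separates antagonist from vehicle animals besides NK1 blockade. Volume, timing and anaesthesia match, but nonspecific depression of septal neurons would not cancel on normalisation. The antagonist is roughly 40 µM in the cannula, only 20 pmol in total, and has 15 minutes to dilute, so substantial silencing seems unlikely. I also have internal checks, since a depressed septum should show weakened theta, including after formalin.

Could substance P simply outcompete it? Roughly 740 pmol is a large excess, so some response may survive near the tip. However, the peptide is diluted and rapidly degraded while spreading into pretreated tissue, so I would allow for incomplete blockade without expecting outright failure.

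On the stated supposition, I expect vehicle plus substance P to suppress the population spike, and antagonist plus substance P to leave it much nearer baseline. Both formalin groups should show similar suppression, accompanied by theta activation. The antagonist alone should change little during the 15-minute wait, and the preserved formalin response would support selective blockade over general septal depression.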